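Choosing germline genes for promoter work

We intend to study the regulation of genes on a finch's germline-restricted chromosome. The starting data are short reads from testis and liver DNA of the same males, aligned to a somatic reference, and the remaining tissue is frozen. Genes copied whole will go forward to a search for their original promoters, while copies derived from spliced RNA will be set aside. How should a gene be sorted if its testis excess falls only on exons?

1. Keep the gene on the candidate list. Short reads can make a complete duplicate resemble a retrocopy, so discarding it now could remove just what we want. This is known from fish, and we check it in finches as a precaution.
2. Sequence long reads from both tissues of the same males. Liver lacks the chromosome and reveals any duplicates on the ordinary chromosomes.
3. Map with NGM-LR, scale each library by its genome-wide mean, and compare testis with liver in every intron. Long reads can show amplified introns where short reads show none.
4. Make a second, splice-aware alignment with GMAP to find direct exon joins, because the first can miss retrocopies. Expect most ordinary reads to stay unmapped in this pass, and retain NGM-LR for depth.
5. Set the gene aside as a retrocopy if the testis excess is limited to directly joined exons. Hold unclear cases as "exons amplified".
6. Advance genes whose introns and exons are both in excess. If direct joins also appear, record a mixture and search for promoters beside the intron-containing copies.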